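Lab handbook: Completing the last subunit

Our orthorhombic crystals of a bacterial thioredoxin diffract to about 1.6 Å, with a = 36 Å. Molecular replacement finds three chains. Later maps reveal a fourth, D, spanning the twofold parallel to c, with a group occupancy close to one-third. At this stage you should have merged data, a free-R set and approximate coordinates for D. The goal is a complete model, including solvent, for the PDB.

D and its symmetry partner overlap in the averaged density. Building at a low contour mixes up their side chains and waters, so we use a temporary supercell.

1. Exclude twinning, misassigned symmetry and weak superlattice spots, because these require other remedies.

2. Triple the axis that permits the sequence D, partner, vacancy, taken here as a. Check that the unchanged space group produces it without clashes. This is the smallest ordered packing that gives the right average.

3. Repeat the three ordered chains at +36 and +72 Å, and put in one D, away from its partners. Use occupancy 1 throughout, since the packing now accounts for the fraction.

4. Apply (3h, k, l) with REINDEX so that the data match the 108 Å axis. Expect one-third completeness.

5. Extend the free-R flags to all possible reflections, keeping the old assignments to protect the test set. Never omit the unmeasured ones. Flagging them lets REFMAC5 replace them with calculated terms in the 2mFo−DFc map, and those terms alone remove the overlap.

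6. Correct D and one set of ordered chains in Coot at about 1.5σ, equivalent to 0.5σ before. Allocate waters and ions by their contacts, because the difference map repeats every 36 Å and cannot identify the right copy.

7. Regenerate the translated sets before every refinement, and use NCS restraints. The data cannot support differences between them.

8. Validate geometry and rotamers each round. With two-thirds of the terms calculated, errors can look well fitted and omitted features look weak.

9. Return to the measured cell, since the larger one is only a building aid. Delete the duplicates, set D and its solvent to 0.33, leave the rest at 1, and run REFMAC5 once against the original data.

10. Check R-free and difference density, because evidence for this procedure is limited, and poorer resolutions and other occupancies are untested. Deposit the collapsed model, explain the disorder, and attach the supercell model and map coefficients so others can assess them.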